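A selection plate is meant to stop ordinary bacteria while letting tolerant mutants grow. But take your dose of the oxidant diamide from a broth recipe, and you may get no colonies at all. Cells in broth probably share the work of consuming it. The dose was only mild in the setting it came from.

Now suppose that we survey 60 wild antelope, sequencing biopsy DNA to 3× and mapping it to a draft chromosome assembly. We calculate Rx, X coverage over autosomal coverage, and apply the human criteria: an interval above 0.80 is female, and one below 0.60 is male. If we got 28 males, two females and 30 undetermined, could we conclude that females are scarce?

Again a number has travelled, bringing expectations from home. Humans are the broth, antelope are the plate, and the missing females may be our missing colonies, excluded by too harsh a test. In sheep on the Oar_v4.0 assembly, females average only about 0.74 and males 0.42, possibly because that reference is incomplete. For antelope, we can only suspect something similar.

So draw no conclusion until you have plotted the values. If the undetermined animals form a tight group at about twice the male value, they are probably females, and known-sex controls should confirm it. Set two cutoffs in that gap. Sheep start with a lower confidence bound above 0.65 for XX and an upper bound below 0.50 for XY. Find the antelope equivalents, and count again.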